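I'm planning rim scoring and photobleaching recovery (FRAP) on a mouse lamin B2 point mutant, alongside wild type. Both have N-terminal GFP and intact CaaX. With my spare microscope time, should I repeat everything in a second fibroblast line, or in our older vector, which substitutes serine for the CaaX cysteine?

Consider whether your readout can be reached in two ways, since a working backup makes a broken mechanism look irrelevant. Some bacteria, for instance, still swim away from acid after losing one receptor, and fail only on losing a second.

Your backup is the farnesyl group on that cysteine. It could hold poorly assembled lamin at the envelope in either cell line, giving you the same false negative twice.

Use the older vector as well as the current one. The anchor can hide assembly or import defects from FRAP and rim scoring together, though that is established for a fly lamin and only suspected for yours. Run wild type and mutant in both vectors at similar expression, and compare within each vector before dismissing the residue.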